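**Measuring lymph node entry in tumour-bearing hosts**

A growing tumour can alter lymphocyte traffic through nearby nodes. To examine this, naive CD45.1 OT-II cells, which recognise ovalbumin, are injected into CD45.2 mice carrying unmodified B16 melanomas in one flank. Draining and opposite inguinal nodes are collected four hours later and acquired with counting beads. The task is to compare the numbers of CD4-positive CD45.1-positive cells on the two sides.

Whether CD4 is a dependable identifier depends on the history of the cells. Activated, tumour-specific donors that spend about a week with their antigen can give rise to a sizeable CD4-negative population. In such experiments, requiring CD4 loses donors, particularly the more cytotoxic ones, and the congenic gate must come first.

Here the donors are naive, and unmodified B16 makes no ovalbumin. Four hours in a host without their antigen gives no reason to expect CD4 loss, so conventional gating is appropriate.

Select live singlets, CD4-positive cells and then CD45.1-positive cells. Set the last boundary with a node from a tumour-bearing mouse that received no transfer. Calculate donors per node as donor events multiplied by beads added, divided by bead events, and scale up if only part of the suspension was stained.

Compare the two sides within each animal. Because draining nodes are often enlarged, give total cellularity alongside the donor count. A difference between sides can be read as a difference in short-term accumulation.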